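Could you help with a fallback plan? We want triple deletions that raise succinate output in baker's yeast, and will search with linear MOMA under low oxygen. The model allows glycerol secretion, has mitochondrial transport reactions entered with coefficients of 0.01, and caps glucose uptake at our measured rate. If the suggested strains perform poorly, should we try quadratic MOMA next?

Both versions score a design by pooling changes in numbers that have no common yardstick. With a score like that, whatever is recorded in the smallest units gets the loudest vote, and the optimum follows it.

A transporter written with 0.01 needs a hundred times the flux to move the same material. Your search will therefore tend to avoid altering mitochondrial traffic and find detours, which could inflate or depress both succinate and growth. Stacking three deletions compounds the discrepancies, so you might discard a good strain as dead. Squaring would raise that hundredfold weight to ten thousand.

Since both forms of MOMA depend on arbitrary reaction scaling, I'd switch to MiMBl, preferably before building strains. It compares metabolite turnovers, from which the scaling drops out. Split the reversible reactions and minimize the summed absolute change in each intracellular metabolite's total production. Because you care about one particular flux, and different fluxes can give identical turnovers, add a tie-break. Hold the turnover distance at its optimum and minimize Σ|vᵢ − wᵢ|/|wᵢ|, with v the mutant and w the wild-type fluxes, omitting reactions where wᵢ is zero. Then read off succinate export.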